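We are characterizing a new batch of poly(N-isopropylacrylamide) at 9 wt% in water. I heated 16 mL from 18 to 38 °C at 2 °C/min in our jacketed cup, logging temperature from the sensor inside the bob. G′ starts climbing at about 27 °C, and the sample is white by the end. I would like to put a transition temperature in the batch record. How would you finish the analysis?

Your sensor sits in a bob that is warmed through the sample, so it may trail the liquid and make 27 °C too low. This mechanism is unconfirmed, and other groups' results vary, so test it with a thermocouple in the solution. Repeat with fresh portions at 0.2, 0.5 and 1 °C/min, see which way the upturn moves, and record the value where further slowing changes nothing. Enter it as a pre-gel onset, because these chains can associate a few degrees before they gel or cloud.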